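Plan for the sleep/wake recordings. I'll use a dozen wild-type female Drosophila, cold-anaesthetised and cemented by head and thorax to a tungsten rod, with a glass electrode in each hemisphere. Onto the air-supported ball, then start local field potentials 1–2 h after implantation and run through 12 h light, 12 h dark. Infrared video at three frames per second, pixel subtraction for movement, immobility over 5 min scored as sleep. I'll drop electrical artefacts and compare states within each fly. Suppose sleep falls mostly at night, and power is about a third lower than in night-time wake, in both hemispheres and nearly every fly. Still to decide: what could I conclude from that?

The signal starts as summed neural currents, reaches the electrodes along with any muscle or motion pickup, and is then sorted by video into two states.

At the electrodes, movement could inflate waking power. To explain everything, contamination surviving artefact rejection would have to supply a third of that power in nearly every fly. Head fixation and rejection make this less likely, although bilateral agreement does not exclude it, and walking also raises genuine neural activity.

At the sorting step, a tethered fly could be still but awake, and small movements could escape the video. However, mixing waking epochs into sleep would generally shrink the difference. Most long bouts would have to be wakeful to overturn the interpretation, which fits poorly with their concentration at night. Immobility from cold or surgery should instead cluster early in the recording.

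The supported conclusion is that behaviourally defined sleep in these females is accompanied by roughly a third less field potential power in both hemispheres. Comparing within the night and within each fly controls for lighting and electrode placement. Showing that the drop is specific to sleep, beyond stopping movement, would take a comparison with brief waking pauses, and raised arousal thresholds would confirm the scoring.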